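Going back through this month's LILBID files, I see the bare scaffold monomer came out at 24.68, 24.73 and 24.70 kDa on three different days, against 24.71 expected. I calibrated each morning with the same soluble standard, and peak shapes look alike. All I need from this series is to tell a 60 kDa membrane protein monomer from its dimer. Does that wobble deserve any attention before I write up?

No, go ahead and write up. Your readings are all within 30 Da of the expected mass, or about 0.12%, and fall on both sides of it. That is very good day-to-day agreement for LILBID. The same relative error would be about 70 Da on your monomer and 150 Da on the dimer, against a separation of 60 kDa.

In the methods, you could say: "The instrument was calibrated daily with a soluble standard, and the scaffold monomer measured 24.70 ± 0.03 kDa (mean ± SD, three days; expected 24.71 kDa)."

When you label the spectra, remember that a doubly charged dimer overlaps the singly charged monomer, so base the dimer assignment on its singly charged peak near m/z 120,000 or its triply charged peak near 40,000. Quote the laser energy too, since it affects how much dimer survives.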